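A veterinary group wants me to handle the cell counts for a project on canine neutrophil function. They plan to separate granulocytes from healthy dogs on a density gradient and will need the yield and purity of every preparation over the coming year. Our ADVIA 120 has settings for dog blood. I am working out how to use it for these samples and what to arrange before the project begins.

The purity figure will come from a staining reaction, with strongly peroxidase-positive cells classed as neutrophils and weaker ones as monocytes. Human neutrophils lose signal after dextran or Histopaque isolation, and this instrument then counts some as monocytes. That is established for people, but dogs may or may not behave alike, so I will check.

For a few dogs, I will first compare the automated whole-blood differential with a smear and resolve any disagreement. Then I will compare each isolated suspension's automated differential with a Pappenheim-stained cytospin of that suspension, counting several hundred cells. I will also look at where the neutrophil cloud sits.

Extra monocytes and missing neutrophils beyond counting error, appearing only after isolation, would show misclassification without telling me why it occurs. In that case, purity will come from microscopy all year. If both comparisons agree as closely as we need and the cloud has stayed put, I will keep the automated differential for that protocol and sample age. Either way, I will calculate yield from the analyser's total.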